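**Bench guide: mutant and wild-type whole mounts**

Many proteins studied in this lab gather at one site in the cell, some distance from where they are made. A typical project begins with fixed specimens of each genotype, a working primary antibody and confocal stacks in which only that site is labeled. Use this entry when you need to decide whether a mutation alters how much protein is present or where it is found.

Protein in transit can be too sparse for a conjugated secondary to detect in any genotype, while its destination stains well despite impaired delivery. Matching images may therefore conceal a defect.

1. Inspect wild type first. If every relevant pool shows, ordinary staining suffices. Otherwise amplify, since blank compartments cannot reveal losses.
2. Wash out the primary, anchor it with 4% paraformaldehyde for 20 minutes, rinse and reblock.
3. Bind biotinylated secondary (1:250, overnight, 4°C) to recruit the enzyme complex, and wash.
4. Preincubate avidin with biotinylated peroxidase (1:100 each, 20 minutes), apply for 25 minutes and wash. Exclude azide, which inhibits the enzyme.
5. Build signal with fluorescent tyramide (1:50, initially 20 minutes), and stop in cold Tris-saline-Tween.
6. Choose conditions that reveal the wild-type pool before development levels off, and use them throughout so genotypes remain comparable.
7. Process target-deficient and no-primary specimens to expose amplified background.
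8. Judge destinations from a parallel conjugated stain, and report relative differences, because tyramide is nonlinear.

Validation is limited, so compare both stains whenever the target changes.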